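Recording light from chemically stimulated blood is intended to measure the strength of the neutrophil oxidative burst. Horse blood peaks much later than is reported for several other mammals, and nobody knows why. Stop at 30 minutes and a vigorous response, still rising, is logged as weak.

Leaves given genes for the bioplastic PHB present a related difficulty. The polymer appears long after fluorescent reporters peak, probably because it accumulates slowly, so harvesting by the reporters' schedule condemns working constructs. Each assay ends before its subject has shown what it can do.

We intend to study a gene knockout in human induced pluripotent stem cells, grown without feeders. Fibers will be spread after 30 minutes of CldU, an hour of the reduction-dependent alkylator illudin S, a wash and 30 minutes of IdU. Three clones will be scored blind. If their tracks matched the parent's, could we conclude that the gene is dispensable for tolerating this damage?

That conclusion would rest on seeing nothing in a brief, early window, where delayed effects are easily missed. The IdU pulse corresponds to the shortened recording or premature harvest. In fibroblasts, illudin S needs hours after removal to reveal a tolerance defect, probably because activation is slow. Stem cells may activate it differently, but until that is checked, matching tracks could conceal a real requirement for the gene. Build in the lag, even though the two tracks will often be separated.

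1. Keep CldU before treatment, and start from three drug-free hours between washout and IdU.
2. Pilot zero, one and three hours using polymerase κ depletion. Select the shortest gap that clearly distinguishes depleted from parental cells.
3. Test the knockouts at that gap, comparing median IdU/CldU length ratios with matched vehicle controls.
4. Accept a negative only if the depleted control shortens in the same experiment.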